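This method is for setting up MAD7 gene disruption in the yeast Komagataella phaffii, especially by converting a working Cas9 plasmid. Keeping the usual C-terminal SV40 nuclear localization signal (NLS) on human-codon MAD7 costs most of the attainable editing. With an episomal plasmid targeting GUT1, expect disruption in a few percent of transformants on average with SV40, against more than half with the NLS from the yeast's Set7 protein.

The coding sequence matters too. Human-codon versions differ by up to about fourfold with Set7, and a host-optimized gene can give few transformants and no disruption with it.

Why Set7 works better is unknown. It may hold nuclear MAD7 at a low level that cells tolerate. Alternatively, SV40 may be masked on MAD7 or impair the enzyme, leaving less active nuclease in the nucleus.

Use human-codon MAD7 with one C-terminal Set7 NLS. Choose targets beside TTTN protospacer adjacent motifs, because the nominally permitted CTTN motifs give almost no disruption at GUT1. Test at least two guides, since some fail completely. One workable design uses 21-nucleotide spacers in the first quarter of the gene.

To measure a construct's activity, one way is to electroporate 100 ng of circular plasmid carrying a validated GUT1 guide, grow about 40 transformants in rich medium and stamp them onto buffered minimal plates with 1% glycerol. Score poor growth as disruption after 48 hours at 28 °C. If editing or colony yield is low, run a Cas9 control and try another coding sequence with both signals.

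Set7's advantage holds for human-codon and E. coli-codon MAD7 expressed from the HTX1 promoter and targeted to one site in GUT1. Set7 constructs also edit other loci, though often much less efficiently. Use Set7 for other targets and promoters in this yeast anyway, since it costs little, but compare signals before rebuilding a system for another host or nuclease.

SV40 remains appropriate for Cas9, and it can beat Set7 on a host-optimized MAD7 gene, so keep an SV40 construct that already edits well. In K. phaffii, with one guide and a handful of colonies per gene, Cas9 yields edits in nearly three times as many genes as MAD7 with Set7. About a third of MAD7-edited genes carry in-frame changes, so confirm frameshifts by sequencing.

Default to Cas9 for routine knockouts when licensing and target sites allow. When you need MAD7, build it with a human-codon gene and one C-terminal Set7 NLS.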